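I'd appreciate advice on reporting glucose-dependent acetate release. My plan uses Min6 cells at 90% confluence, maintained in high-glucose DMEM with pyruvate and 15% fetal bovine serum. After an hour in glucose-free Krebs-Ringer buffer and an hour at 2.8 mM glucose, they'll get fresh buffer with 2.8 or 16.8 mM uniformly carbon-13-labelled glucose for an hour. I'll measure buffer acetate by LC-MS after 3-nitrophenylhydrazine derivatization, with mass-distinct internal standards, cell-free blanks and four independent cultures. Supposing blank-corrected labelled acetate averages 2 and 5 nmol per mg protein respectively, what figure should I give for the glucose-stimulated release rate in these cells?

The label first has to pass through glycolysis, and Min6 cells can lose glucose responsiveness in culture. That would flatten the comparison, but your supposed 2.5-fold rise shows a response in the quantity you care about.

Labelled pyruvate then supplies two-carbon units, which can be oxidized, enter lipids or become acetate. Some acetate stays inside or is recaptured, and unlabelled stores contribute acetate you won't count. These routes matter for total production, but they don't invalidate net release of glucose-derived acetate. The cells' volume is also tiny relative to the buffer, so retention should be small.

Once outside, acetate is almost entirely ionized at pH 7.4, so little evaporates. Derivatization retains both labelled carbons, internal standards added beforehand correct for recovery, and blanks remove any labelled contaminant in the glucose. Environmental acetate contributes very little at M+2.

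Report a glucose-stimulated increase of 3 nmol per mg protein per hour, from 2 at 2.8 mM to 5 at 16.8 mM glucose, or 2.5-fold. Describe it as net release of carbon-13-labelled acetate averaged over the hour, with uncertainty calculated from the four paired differences.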